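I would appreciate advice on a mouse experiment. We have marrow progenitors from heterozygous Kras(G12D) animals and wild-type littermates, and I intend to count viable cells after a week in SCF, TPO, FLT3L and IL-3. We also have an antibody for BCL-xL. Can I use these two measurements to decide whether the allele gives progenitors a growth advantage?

A quick answer from that cocktail could mistake a response to the medium for a fixed property of the allele. In human iPSC-derived progenitors, heterozygous KRAS(G13C) can improve cycling and survival in SCF plus FLT3L while lowering yield relative to wild type under IL-3. Even there, labs disagree. Your species, allele and cell source all differ, so test the direction yourself.

Sort the same progenitor population from both genotypes and seed equal numbers. Divide each animal's cells among SCF plus FLT3L, those two with IL-3, and your complete recipe. Include single cytokines if you can.

At harvest, obtain absolute counts from viable events × beads added / bead events. Compare mutant-to-wild-type ratios across media, with animals as replicates. A ratio that crosses below one when IL-3 is added indicates a reversal.

Use EdU and Annexin V/7-AAD to explain the counts, leaving dying cells in the death analysis. BCL-xL cannot substitute, because it may be elevated among the survivors of a losing population. Limit your conclusion to the culture conditions tested.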